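Partly blocking monocarboxylate transporters (MCTs) does not necessarily slow glycolysis. In highly glycolytic pancreatic cancer cultures, inhibitors that acutely cut lactate permeability by roughly 70–90% leave lactic acid output almost unchanged over 16 hours. Treating an MCT inhibitor as a glycolysis blocker would be wrong there, as would concluding that it missed its target.

Results differ between labs, so check your own cells. In breast cancer and osteosarcoma lines, output can stay lower after genetic depletion or inhibition, sometimes without detectable intracellular acidification.

Where output holds, a possible explanation is that lactate accumulates and restores efflux through the remaining transporters. Permeability might instead recover during treatment. Compensation by build-up requires glycolysis to tolerate lactate. Pancreatic lines tolerate 20 mM added lactate, whereas lactate strongly slows glycolysis in mouse T cells.

Falling output does not by itself prove that export is limiting. Acidic medium lowers intracellular pH, which slows glycolysis: in pancreatic lines, expect about a fifth less flux at intracellular pH 7.1 than at 7.2. On limited evidence from one pancreatic line, the inhibitor syrosingopine at 10 µM acidifies cells and slightly lowers output; a causal link isn't established.

To test for export limitation:

1. Follow medium pH with and without drug. Sixteen hours with dense cultures, buffered only by 2 mM each of HEPES and MES, works. Sum the pH changes multiplied by buffering capacity, and check against endpoint lactate. Compare whole time courses, because accumulating acid slows both cultures.

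2. Measure permeability itself, not just expression. One way is to equilibrate cells carrying a pH dye with 30 mM lactate for five minutes, then switch to lactate-free solution, keeping drug in both. A 25-millisecond switch works; slow exchange underestimates permeability. Multiply the initial rate of pH rise by intrinsic buffering capacity. Divide by the product of intracellular proton and lactate concentrations, estimating lactate as 30 mM × 10^(intracellular pH − loading pH). Recheck after long treatments, which can upregulate another MCT isoform.

3. Measure intracellular pH at each dose. To see whether it affects output, raise it with low-chloride medium at constant external pH. Acidifying the medium is ambiguous, because that also inhibits MCTs.

Don't count on preserved output in tumours, under hypoxia or with complete transporter loss.

If output holds while permeability stays low, the drug is working but not blocking glycolysis. If output stays lower, check cell number, intracellular pH and tolerance to added L-lactate at matched pH before blaming export. Flux falling in proportion to permeability at constant intracellular pH supports export limitation.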